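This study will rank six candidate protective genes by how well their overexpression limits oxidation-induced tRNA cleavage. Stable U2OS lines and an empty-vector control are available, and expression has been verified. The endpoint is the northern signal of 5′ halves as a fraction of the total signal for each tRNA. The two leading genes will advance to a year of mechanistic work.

The conventional challenge would be sodium arsenite, but its cleavage resists the antioxidant N-acetylcysteine (NAC), so the ranking could discard good antioxidant genes. Arsenite releases RNases from RNH1 without detectably inhibiting the RTCB ligase. Hydrogen peroxide does the reverse and leaves too little signal to rank. Menadione combines release with oxidative ligase inhibition, giving abundant halves that NAC prevents.

Each line will therefore receive 100 µM menadione or vehicle for 2 hours, with or without 5 mM NAC. Because evidence across laboratories is inconsistent, ranking will proceed only after the empty-vector line shows induction and rescue. Rescue must also hold with a non-thiol antioxidant, given NAC's direct reactivity with menadione.

For tRNA-Gly-GCC and initiator tRNA-Met, we will calculate halves / (halves + full-length) and subtract the matched vehicle value. Genes will be ranked by the reduction relative to empty vector.

Leading candidates will also be assessed for precursor tRNA-Tyr fragments. Loss of these fragments will suggest preserved RTCB activity, while their persistence without halves will suggest that the RNases remain inhibited.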